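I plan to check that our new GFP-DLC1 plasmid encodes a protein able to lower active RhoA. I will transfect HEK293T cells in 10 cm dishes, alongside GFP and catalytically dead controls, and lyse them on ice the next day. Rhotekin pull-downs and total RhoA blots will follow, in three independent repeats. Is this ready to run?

Best answer: Yes. You are taking one reading from entire cells, so it is fair to ask whether inhibition could get lost in it. That requires the affected pool to be small beside an unaffected remainder. It happens in primary endothelium, where DLC1 can shut off the thrombin response at the basal membrane without reducing total RhoA-GTP, and TIRF imaging of a relocation sensor is needed.

Your cells, however, are HEK293T, in which pull-downs do detect inhibition by DLC1. Run the experiment as written. Keep the lysates cold, process them promptly, and divide each pulled-down band by its total RhoA. A working construct should give a lower ratio than either control.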